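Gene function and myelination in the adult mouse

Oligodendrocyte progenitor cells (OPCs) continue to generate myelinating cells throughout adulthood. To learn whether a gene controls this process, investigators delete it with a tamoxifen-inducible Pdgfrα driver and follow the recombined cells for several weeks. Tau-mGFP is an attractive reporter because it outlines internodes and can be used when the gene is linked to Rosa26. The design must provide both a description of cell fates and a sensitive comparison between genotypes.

Choose the driver and reporter as a pair. The Kang Pdgfrα-CreER line seems the natural choice, since it recombines most OPCs and is specific with Rosa26-YFP. Combined with Tau-mGFP, however, it can fill gray and white matter with GFP, leaving lineage cells unidentifiable one week or one month after induction. A single tamoxifen dose is unlikely to restore specificity. This caution has a narrow evidence base and no established mechanism, and it does not extend to validated pairings.

Divide the work between two drivers. For tracing, use Rivers Pdgfrα-CreERT2, which marks some OPCs together with their offspring. Establish that cells are separately visible in a day 7 and day 30 pilot with vehicle and Cre-negative controls. Assign fates by PDGFRα staining and the presence of internodes, ensure that OPC labeling is equivalent across genotypes, and assay deletion independently.

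For sensitivity, return to Kang and omit Tau-mGFP, because deletion in only half of OPCs may conceal an effect. Administer EdU at 0.2 mg/mL in drinking water for about 24 days, beginning on day 7. Provided nearly all OPCs are labeled, the density of EdU-positive, CC1-positive cells measures new oligodendrocytes.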